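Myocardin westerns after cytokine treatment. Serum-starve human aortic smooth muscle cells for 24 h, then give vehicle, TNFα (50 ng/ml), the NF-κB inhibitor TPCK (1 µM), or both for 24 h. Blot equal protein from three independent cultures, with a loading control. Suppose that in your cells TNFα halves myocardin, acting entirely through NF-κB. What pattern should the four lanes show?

TNFα activates IκB kinase, which marks IκB for degradation and frees NF-κB to enter the nucleus. TPCK is a covalent inhibitor that interferes with this activation, keeping NF-κB in the cytoplasm. Serum-starved cells have fairly little NF-κB activity, so the inhibitor has little to act on until the cytokine is added. With equal loading, each band reports the myocardin present after 24 h.

TPCK also inactivates chymotrypsin-like proteases, which raises the question of whether a rescue could come from that activity instead. This would matter if the blot were being used to identify the pathway, but here the TNFα effect is taken to run entirely through NF-κB. To change the prediction, protease inhibition would have to shift myocardin appreciably on its own. There is no particular reason to expect that at 1 µM, and the TPCK-only lane would reveal it.

After normalising to the loading control and setting each culture's vehicle lane to 1, the approximate pattern is as follows.

| Treatment | Relative myocardin |
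|---|---|
| Vehicle | 1.0 |
| TNFα | 0.5 |
| TPCK | About 1.0 |
| TNFα plus TPCK | Restored towards 1.0 |

The extent of rescue follows the extent of NF-κB inhibition at this dose, with a complete block bringing the combined lane level with TPCK alone. The loading control should be even throughout. Across the three cultures, expect a half-strength band with TNFα, little change with TPCK alone, and recovery towards the control band when both are given.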